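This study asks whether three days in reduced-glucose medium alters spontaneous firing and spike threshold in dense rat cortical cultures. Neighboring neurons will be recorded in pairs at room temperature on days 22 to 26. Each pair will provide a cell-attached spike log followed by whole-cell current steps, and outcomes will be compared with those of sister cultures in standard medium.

Analyze only data collected after a 10-minute wait from the last seal in the field, with the same delay for both media. Failed approaches also reset this interval. The rule covers both neurons and applies equally to cell-attached logs. Report any shortened waits, and never accept one below 5 minutes.

Earlier data could confuse a medium effect with a handling effect, because pipette approach and contact evoke a traveling calcium signal that temporarily raises excitability in responding neighbors. Neither a bath-filled pipette nor constant input resistance justifies an exception, as the effect occurs despite both.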